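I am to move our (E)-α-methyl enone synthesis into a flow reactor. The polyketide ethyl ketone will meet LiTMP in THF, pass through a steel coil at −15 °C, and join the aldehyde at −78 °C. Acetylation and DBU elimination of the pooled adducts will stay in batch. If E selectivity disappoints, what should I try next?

I am trusting the last reaction to turn several intermediates into one product. If each has its own preference, though, whatever sets their proportions also sets the outcome. My intermediates are the aldol diastereomers, and the first coil may influence their ratio. I could waste weeks on DBU while extra Z originates upstream.

In batch, enolization temperature can control the final geometry: such ketones give about 3:1 E/Z after warming above −30 °C, but excellent E selectivity with a −50 °C limit. The mechanism is unproven, and in flow this is only my suspicion. I will compare the present coil with one at −50 °C, adjusting residence time for conversion, and take both samples through identical acetylations and eliminations. If I am right, the crude β-vinyl integrals should show less Z from the colder coil.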